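A feeding researcher might take it for granted that the wait after a meal, divided by its size, measures satiety. That ratio silently sets baseline waiting and leftover gut contents to zero. Their effects are assigned to the latest meal, so small meals seem too satisfying.

A simulator fitting a free energy curve might equally fix the noise at its measured sampling value. With no room left for model mismatch, the fitted curve turns jagged to follow the residuals. Both analyses forbid a real source of variation, which then contaminates the answer.

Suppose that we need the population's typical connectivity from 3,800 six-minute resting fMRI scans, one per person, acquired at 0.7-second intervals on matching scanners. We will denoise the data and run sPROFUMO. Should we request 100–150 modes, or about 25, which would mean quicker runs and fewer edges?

A low count also forbids variation, by allowing each broad network only one time course. Its separately timed subcomponents correspond to the leftover food or unacknowledged mismatch, and probably end up as false edges. At 25 modes we would expect little agreement between people, probably understating what they share.

Request 100–150. In cohorts this large, sPROFUMO preserves the broad networks, adds overlapping modes for their parts, and produces sparser, far more consistent connectivity despite short scans.

1. Smooth to about 5 mm FWHM, and fit 100 and 150 modes, with 25 for reference.
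2. Count non-empty, non-artefactual modes in group and subject maps. Classic PROFUMO can drop to about 40, and switching versions may not suffice.
3. Compute regularised partial correlations among both broad and added modes.
4. Because the group prior could inflate agreement, recompute without it and check that split halves identify individuals.
5. Select the final count by cross-validated prediction of a trait excluded from the main analysis.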